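Start-codon strengths can change from one gene to another

When tuning an E. coli gene through its start codon, it is natural to pick codons from a table measured on a reporter. But strengths relative to ATG differ even among plasmid-borne GFP, RFP and lacZ in DH5α, and noncanonical codons change rank. CAA gives no detectable GFP, yet beats GTG in lacZ with the same promoter, ribosome-binding site, spacer and backbone. ACT is also silent in GFP, yet beats both GTG and TTG in RFP built with different parts.

The canonical starts keep their order across these reporters: ATG is strongest, and TTG matches or exceeds GTG. But their relative strengths can shift about twofold with identical upstream sequences, and roughly tenfold when those differ too. Don't assume that other genes keep this order or range.

The cause isn't established. Nearby in-frame starts may sustain expression, and the lacZ construct has an ATG at codon 3, although differences in assay and growth phase could also contribute. Tables might transfer between matched constructs without second starts, but don't assume so.

Randomizing the target's own start codon and screening for output works without a table. Put N at all three start positions of each gene, assemble by Golden Gate, and compare product with the all-ATG parent. For the plasmid-borne crtZYI operon in E. coli PHY01, the best clone after a colony-color prescreen makes about tenfold more zeaxanthin, with no canonical codon at any of the three start positions. Keep such unconventional winners. An advantage over table-chosen codons or smaller pools isn't established, and neither is success with chromosomal genes, other pathways, other organisms or products lacking a cheap prescreen.

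Don't conclude that replacing ATG turned a gene down without measuring its protein. With all three crtZYI starts changed, TCA or ACG at crtZ, whose second codon is TTG, accompanies severalfold more CrtZ by semiquantitative mass spectrometry, while CrtI falls severalfold and mRNA stays unchanged.

Before trusting a table, read about ten codons on each side of your start for in-frame ATG, GTG or TTG. Then put ATG, TTG, GTG, CAA and a TAA stop at the start position, and assay three sequence-verified clones of each at one growth phase. Substantial signal from TAA or CAA is a reason to suspect a second start.

If these values match the table closely enough for your purpose, use it to shortlist codons and verify your final choice. If they disagree or miss the level you need, randomize your own gene's start codon and screen for the output you want.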